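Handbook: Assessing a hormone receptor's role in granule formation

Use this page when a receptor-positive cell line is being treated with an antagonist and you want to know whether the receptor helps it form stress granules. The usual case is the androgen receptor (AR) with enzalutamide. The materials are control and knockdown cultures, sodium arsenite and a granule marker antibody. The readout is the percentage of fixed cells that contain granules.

The antagonist itself changes how much stress these cells need. With enzalutamide present, about 20 µM arsenite triggers granules, although neither agent does so separately. AR knockdown slows this sensitized response, but the difference is gone above about 100 µM. The standard 500 µM suits essential nucleators and can miss a helper like AR.

1. Incubate both cultures for 24 hours with 10 µM enzalutamide or vehicle. The vehicle arm lets you recognize sensitization.
2. Establish the working dose in control-siRNA cells, testing 0, 10, 20, 50 and 100 µM arsenite for 60 minutes in both arms. Adopt the lowest that clearly induces granules with antagonist and leaves vehicle at background. Take most care here, because even a half-maximal dose for vehicle cells is excessive for sensitized ones.
3. Fix matched wells at 30, 60 and 75 minutes, adjusted to the speed of your controls. Knockdown cells typically lag for the first hour and catch up around the last time, so late sampling conceals the effect.
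4. Judge knockdown against control under antagonist plus arsenite. Record a temporary gap as delayed assembly, because it does not establish that the receptor is essential.
5. Run each agent singly. Both should give background, and granules with arsenite alone mean that the dose must come down. Reserve high arsenite for demonstrating that both cultures can form granules.
6. Measure G3BP1, YTHDF3, YB-1 and CAPRIN1, since altered levels would offer another explanation.
7. Compare siRNA with a degrader, checking that the degrader spares the mRNA. Because siRNA removes transcript and protein together, a delay with siRNA alone implicates the transcript.
8. Reproduce the result with an independent siRNA, as support for this window is limited to one line and one siRNA. Other AR antagonists also sensitize, but do not expect that of docetaxel or olaparib, or in AR-negative cells.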